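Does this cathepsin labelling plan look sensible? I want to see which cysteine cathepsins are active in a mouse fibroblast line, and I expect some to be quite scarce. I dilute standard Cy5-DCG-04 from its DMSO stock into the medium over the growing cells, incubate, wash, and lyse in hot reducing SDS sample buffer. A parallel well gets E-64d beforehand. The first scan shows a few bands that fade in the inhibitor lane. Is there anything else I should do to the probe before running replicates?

Your cells are intact when they meet the probe, so keep using it straight from the stock. Standard Cy5-DCG-04 is an ethyl ester. The ester helps compounds of this kind enter cells, and cellular esterases then convert it to the free acid.

Extra preparation matters when you add the probe to a detergent extract containing scarce proteases. An extract may remove the ester inefficiently, and most of the labelled bands can then be nonspecific. In that setting, an hour in 10 mM NaOH and 10% DMSO beforehand can improve specificity. Your lysis comes after labelling, and the hot SDS stops the reaction, so there is no extract labelling step to improve. Hydrolysing your probe would give it an extra negative charge and could hinder its entry.

Go ahead with the replicates. Keep the cell-permeable E-64d control in each one, match the DMSO between wells, protect the samples from light and load equal amounts of protein. Count only the bands that the inhibitor reduces as active cysteine proteases.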